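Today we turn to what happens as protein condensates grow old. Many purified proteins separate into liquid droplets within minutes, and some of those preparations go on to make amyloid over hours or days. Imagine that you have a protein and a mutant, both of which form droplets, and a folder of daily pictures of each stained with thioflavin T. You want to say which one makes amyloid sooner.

Those pictures could persuade you that neither does. Droplets light up before any fibrils exist, and their shape and glow may hold steady right through conversion. Some proteins may behave differently, but you would have to check. Instead, follow each whole sample in a fluorescence plate reader, starting at mixing. After blank subtraction, find when each curve completes half its climb from the starting level to the plateau. Compare those half-times across independent preparations, and use electron microscopy to confirm that fibrils have appeared with age. Leave droplet brightening off your list of requirements.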